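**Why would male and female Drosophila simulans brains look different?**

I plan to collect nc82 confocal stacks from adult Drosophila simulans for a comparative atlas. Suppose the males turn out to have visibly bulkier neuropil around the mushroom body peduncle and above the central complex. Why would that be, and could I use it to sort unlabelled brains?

**Best answer**

In laboratory D. melanogaster, those regions, the ring and arch, are larger in males, as are their lateral junction and the pars intercerebralis. The first three signal sex more strongly than glomerulus DA1, and informed visual calls are essentially 100% accurate. There, enlargement follows sexual differentiation: chromosomal females mutant for transformer have fully male neuropil. The same cause is plausible in simulans, but neither cause nor accuracy is established there. Score coded stacks from about 20 externally sexed flies per sex, and keep the sexes separate unless all or nearly all calls are correct.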